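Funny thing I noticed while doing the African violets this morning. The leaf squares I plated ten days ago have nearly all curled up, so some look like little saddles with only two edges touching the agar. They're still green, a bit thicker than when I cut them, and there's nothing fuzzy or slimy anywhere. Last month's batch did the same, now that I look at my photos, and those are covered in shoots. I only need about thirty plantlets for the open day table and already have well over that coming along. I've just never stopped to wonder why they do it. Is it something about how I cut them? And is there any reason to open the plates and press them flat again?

Nothing is wrong, and I'd leave the plates closed. Green, thickening, curling squares are just what you expect from African violet at ten days.

The curl comes from uneven growth. The pieces take up water, sugar and growth regulators, and the upper and lower layers of the leaf expand by different amounts. The veins and cut margins also grow at different rates from the tissue between them, so the square buckles into a saddle. Your cutting affects the shape a little, since larger pieces and those with a thick vein tend to bend more noticeably, but it isn't a fault in your technique.

Two edges touching the agar are enough to feed the piece, as last month's batch shows. Pressing them down would risk bruising and contamination, and they would probably curl again anyway.

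- If a piece lifts off completely and starts to dry, you could nestle it back into the agar in the hood, though with your numbers you can afford to ignore it.
- If you'd like flatter pieces next time, cut them about 5 to 8 mm across, avoid the midrib and settle them gently into the surface.

You should see buds in another two to four weeks. A sealed plate of shooting saddles would look good beside the plantlets on the open day table.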